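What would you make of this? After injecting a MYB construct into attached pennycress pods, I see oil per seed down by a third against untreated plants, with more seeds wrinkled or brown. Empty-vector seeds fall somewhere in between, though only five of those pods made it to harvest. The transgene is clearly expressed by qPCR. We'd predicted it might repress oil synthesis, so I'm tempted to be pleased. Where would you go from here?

I wouldn't credit the MYB yet. The likeliest explanation for much of the drop is injection damage or a response to Agrobacterium, because the empty vector also lowers oil, and brown, wrinkled seeds fill poorly whatever the cause. Five surviving pods can't establish an additional effect, and may be the least damaged ones. Real repression remains possible, as does general toxicity from overexpression.

First, rework the existing data as MYB against empty vector, with pods or plants as replicates. Compare oil as a percentage of dry weight as well as per seed, and score plump and damaged seeds separately. Lower oil percentage in healthy-looking seeds would be encouraging. Check that your qPCR used dissected seeds and no-RT controls, since pod wall and bacterial DNA can both mislead.

Then repeat with untreated, buffer, GFP and MYB pods matched for age on the same plants, aiming for about 20 survivors each across six or more plants. Pilot slightly older pods, smaller volumes and an OD600 of 0.1 to 0.3 until controls fill normally. Sample at three to five days for WRI1, BCCP2 and DGAT1, since a MYB-specific fall before browning would support repression. A DNA-binding mutant makes an even better control.

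I'd also start floral dips with a seed-specific promoter now. Pennycress transforms well with vacuum assistance, and stable lines avoid the wounding altogether.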